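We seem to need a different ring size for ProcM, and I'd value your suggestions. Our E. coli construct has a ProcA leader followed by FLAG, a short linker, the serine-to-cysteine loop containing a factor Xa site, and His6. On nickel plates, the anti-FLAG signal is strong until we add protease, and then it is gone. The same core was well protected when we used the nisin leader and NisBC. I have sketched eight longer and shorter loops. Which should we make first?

I would hold all eight, because they share the feature I most suspect. From the enzyme's side, FLAG and the linker are simply more core peptide. FLAG's cluster of charges may be incompatible with ProcM even though NisBC copes with it, in which case every new loop could fail too.

First, put HA, a more neutral epitope, where FLAG is now. Keep the original loop, and check that the linker has no dense charge of its own.

Second, assay the old and new constructs on one plate. Divide each protease-treated reading by its buffer-treated partner and multiply by 100. Include cells lacking ProcM and single alanine replacements of the serine and cysteine to set the baseline.

Third, if protection returns, substitute threonine for serine. Weaker protection that remains above baseline argues that the enzyme closes the ring.

If HA does not help, verify ProcM on a natural precursor by mass spectrometry and fragmentation before revisiting loop length. No safe charge limit or distance from the ring is known, so only a direct tag comparison can answer this for your construct.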